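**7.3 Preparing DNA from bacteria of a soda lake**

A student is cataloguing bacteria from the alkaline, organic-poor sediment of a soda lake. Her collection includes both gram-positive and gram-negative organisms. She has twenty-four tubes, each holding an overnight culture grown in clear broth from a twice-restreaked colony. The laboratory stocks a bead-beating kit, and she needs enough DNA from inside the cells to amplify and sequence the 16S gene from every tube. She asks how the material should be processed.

The choice of preparation depends on what will enter the bead tube. When sediment itself goes in, even at an ordinary 200 mg load, it can reduce yield by more than its attached cells add, possibly through adsorption of DNA or shielding of cells. Washing the cells off before lysis can then help, whereas soil, compost and sludge may do better with their solids retained. Experience differs among laboratories, so anyone extracting such materials should compare whole-cell spike recovery with and without the solids.

This student's tubes contain broth cultures of purified colonies. The lake's particles were left behind during isolation, so there is no matrix to separate. The standard kit procedure is appropriate.

1. Centrifuge 1 to 2 mL of each culture at about 10,000×g for 2 minutes, staying within the kit's biomass limit. Remove the medium.
2. Resuspend each pellet in lysis buffer and transfer all of it to a bead tube. Process uninoculated broth alongside as a blank.
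3. Beat for the time the manufacturer specifies. Mechanical disruption matters most for the gram-positive isolates, whose thick walls resist gentle lysis.
4. Spin down the beads and debris, combine the cleared lysate with binding solution, and load the column.
5. Wash as directed, spin the column dry to remove ethanol, and elute in the recommended volume, commonly 50 to 100 µL.
6. Measure the DNA by fluorometry. Amplify the 16S gene from a few nanograms, including the blank and a no-template control.
7. Confirm a single band of the expected size, clean up the product, and submit it for sequencing.

If an isolate yields poorly, she should check that it grew well and that the beating was sufficient. Detachment washes and a slow clearing spin would only take time and discard some of her cells.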